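To size long repeated stretches of DNA, geneticists copy them by PCR and look for peaks in the product. Remeasure that product and the peaks seem dependable. Start a new reaction and they shift, possibly because few long molecules get copied.

Or take the comparison of two physical models for simulating proteins. Repeated runs of one protein may clearly favour one model, yet differences between proteins can exceed that advantage. In both fields, the repetition starts downstream of a major source of variation.

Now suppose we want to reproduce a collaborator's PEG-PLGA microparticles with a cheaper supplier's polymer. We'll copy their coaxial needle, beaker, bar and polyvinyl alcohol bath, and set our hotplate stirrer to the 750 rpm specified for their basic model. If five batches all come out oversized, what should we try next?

Five batches on our stirrer resemble five readings of one reaction, or five runs of one protein. They would share any tendency of that machine to make large particles, and we might reject perfectly good polymer. Unlike PCR's chance bumps, that offset won't average away with fresh preparations.

You need to know that changing stirrer model alone can move mean diameter by about a third, perhaps through magnetic coupling, though the evidence is too sparse to predict which way. Don't acquit the machine because the rpm matches, the batches agree or the necessary speed error sounds absurd. Make three batches with the collaborator's polymer on our stirrer, size at least 200 particles, and judge the cheaper polymer against that reference.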